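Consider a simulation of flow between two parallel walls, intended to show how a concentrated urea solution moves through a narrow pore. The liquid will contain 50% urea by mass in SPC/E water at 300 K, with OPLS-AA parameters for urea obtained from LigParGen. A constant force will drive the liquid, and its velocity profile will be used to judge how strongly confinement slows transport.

A hasty analysis could blame the walls for behavior that belongs to the urea model. LigParGen's parameters and tabulated OPLS-AA are effectively separate force fields. With the generated set, bulk density at this concentration can be about a tenth too high, and diffusion can almost cease in supersaturated solution. Overbinding by stronger partial charges is the probable cause, but the carbon Lennard-Jones parameters and an angle term also differ. The whole set should therefore be replaced.

Use tabulated OPLS-AA or GAFF-D3, the urea-optimized GAFF with RESP-D3 charges, and validate without walls first. Run the experimental crystal for about 10 ns at ambient conditions, with independently scaling axes, and confirm that its packing survives. Then simulate bulk solution at the working concentration. Obtain diffusion as one sixth of the long-time slope of mean squared displacement, and compare both diffusion and density with experiment.

Tabulated OPLS-AA keeps solution density within about 5% but overestimates diffusion, which GAFF-D3 matches better. For this transport problem, test GAFF-D3 first and add the walls once it passes.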